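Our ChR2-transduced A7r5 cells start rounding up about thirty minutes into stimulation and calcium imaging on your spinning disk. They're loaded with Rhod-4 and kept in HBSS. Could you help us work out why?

The likeliest cause is too much light, either damaging the dye-loaded cells directly or driving ChR2 so hard that they overload with calcium and contract. Half an hour in HBSS could also contribute.

We can separate these in one session with four loaded dishes: transduced cells left dark on the stage, transduced cells with 561 nm imaging only, and untransduced and transduced cells with the full protocol. Run each for 40 minutes, with brightfield pictures before and after.

If imaging alone rounds them, lower the laser power, bin 2 by 2 and take one or two frames per second in short bouts. If it takes blue light and untransduced cells suffer too, reduce the blue intensity. If only stimulated ChR2 cells round up, especially with rising baseline calcium, try one to five seconds of pulses every two minutes.

If even the dark dish rounds, check that your HBSS contains calcium and magnesium, which they need to stay attached, and add 20 mM HEPES at pH 7.4. That label is worth reading before you book. Also cover the dish against evaporation and cut loading to about 2 µM dye for 20 to 30 minutes.

Bring an old recording so we can check the settings and baseline. Meanwhile, you can keep collecting data by using a fresh dish every fifteen minutes.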